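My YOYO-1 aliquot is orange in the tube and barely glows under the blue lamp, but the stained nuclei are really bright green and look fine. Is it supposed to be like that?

Yes, that's exactly how it should look. Concentrated YOYO-1 is orange because it absorbs blue light, but the free dye barely fluoresces, since the molecule twists and loses that energy as heat. Once it slots between DNA bases it is held rigid and becomes around a thousand times brighter. Your bright green nuclei are good evidence that the aliquot is working.

Carry on with the same dilution and a standard FITC or GFP filter set, or a 488 nm laser. The bound dye absorbs best at about 491 nm and emits at about 509 nm. Keep the DMSO stock in small aliquots at -20 °C, protected from light, and let each one warm to room temperature before opening so it doesn't take up water. Make working dilutions fresh in plastic tubes, because the dye sticks to glass.

If you ever doubt an old aliquot, dilute it to about 1 µM in two tubes of buffer and add a few micrograms of any spare DNA to one. That tube should glow much more brightly under the blue lamp. YOYO-1 also binds RNA, so if nucleoli or cytoplasm ever get in the way, treat the fixed, permeabilized cells with 100 µg/mL RNase A for 30 minutes at 37 °C before staining.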